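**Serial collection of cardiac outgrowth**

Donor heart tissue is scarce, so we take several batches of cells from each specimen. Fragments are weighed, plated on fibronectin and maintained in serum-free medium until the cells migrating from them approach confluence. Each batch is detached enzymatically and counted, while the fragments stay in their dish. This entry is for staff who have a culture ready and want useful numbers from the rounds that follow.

Renew the fibronectin every time you collect. Simply washing and feeding can give one normal batch followed by very poor ones, because brief enzyme exposure appears to strip the coating. Serum would provide other attachment proteins, but defined medium may not.

1. Aspirate the medium and wash with saline free of calcium and magnesium, since these ions support adhesion.
2. Apply 1× TrypLE Select at 37°C until the outgrowth detaches. Stop by about seven or eight minutes to limit exposure.
3. Dilute and recover the suspension, then wash out the remaining enzyme so that it does not attack the new coating. Pipette gently to keep the fragments in place.
4. **Cover the plastic and tissue with 10 µg/mL fibronectin in saline for 30 minutes.** Start with about 5 mL per 100 mm dish at 37°C. This is the critical step, because neither the old coating nor cell-made matrix can be trusted to hold the next wave of cells. Alternatively, include 10 µg/mL fibronectin in the fresh medium.
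5. Exchange the coating solution for complete serum-free medium and incubate, as saline cannot sustain the tissue.
6. Inspect over the following days for flattened, advancing cells. Clumps on bare plastic suggest poor attachment, so do not discard the tissue as exhausted on that basis.
7. Collect again near confluence. Allow about a week, or as little as two to five days if 5% oxygen and 37°C are held throughout handling.

Support for this practice is thin. Coating loss has not been measured directly, and some incubator setups may not show the problem. To establish our own figures, divide tissue from several donors by mass among feeding alone, recoating and supplemented medium. Record viable cells per milligram and the second-to-first harvest ratio. Test again if the tissue, coating or enzyme changes. Omit step 4 at a final harvest; it is probably also unnecessary with serum.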